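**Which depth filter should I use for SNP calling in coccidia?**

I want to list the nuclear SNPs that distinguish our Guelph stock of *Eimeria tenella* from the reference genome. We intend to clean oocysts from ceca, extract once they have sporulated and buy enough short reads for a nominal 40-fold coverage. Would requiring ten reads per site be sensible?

**Best answer:** Calculating coverage from purchased reads assumes they are mostly parasite, yet fresh cecal oocysts can give plentiful DNA that barely maps. Your timing could sacrifice about 90% of the five-week depth, leaving few sites above your filter.

First agitate the oocysts for about five weeks at 21 °C in 2% w/v potassium dichromate, then wash and extract. Waiting may degrade foreign DNA or make oocysts easier to crack; whether improved cleaning or lysis could do the same remains open. Keep your filter, age the oocysts and buy extra reads.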